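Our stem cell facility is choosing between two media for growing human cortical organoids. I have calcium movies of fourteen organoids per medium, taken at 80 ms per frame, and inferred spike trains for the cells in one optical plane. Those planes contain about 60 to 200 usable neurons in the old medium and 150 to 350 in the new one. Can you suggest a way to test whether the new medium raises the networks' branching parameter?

Compare the organoids at one sufficiently large neuron count. With fixed cells summed into slow frames, multistep regression can read low, especially under about 100 neurons, so keeping every cell could flatter the new medium. Fit the slopes of summed activity A(t+k) on A(t) to b·m^k for many random subsets of increasing size. With media concealed, find where m levels off, then average repeated draws at that count per organoid. Exclude organoids with fewer cells, reporting them by medium. Start near 125, but trust your curves, since that figure comes from one model.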